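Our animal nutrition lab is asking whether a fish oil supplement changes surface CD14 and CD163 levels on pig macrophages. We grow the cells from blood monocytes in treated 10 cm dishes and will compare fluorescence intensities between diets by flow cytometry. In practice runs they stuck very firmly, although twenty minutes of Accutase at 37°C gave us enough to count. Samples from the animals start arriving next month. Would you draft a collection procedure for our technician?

I would drop the twenty warm minutes, because a good cell count says nothing about intact surface proteins. Accutase contains proteases, and prolonged warm exposure can weaken CD11b staining on adherent mouse macrophages. That evidence is modest and does not establish what happens to your pig markers, so pilot this procedure.

Have your technician rinse with calcium- and magnesium-free PBS and give each dish 4 mL of Accutase for ten minutes, entirely at room temperature. Detached cells go into cold medium containing 10% serum. Everything still attached should be gently scraped into cold PBS and pooled with them, without further digestion. Follow with a ten-minute spin at 300 × g, a wash, and staining that includes a viability dye.

For reference, scrape parallel dishes after 15 minutes in EDTA on ice. Calculate the Accutase-to-EDTA intensity ratio separately for CD14 and CD163 in matched live gates, and compare survival and subset frequencies. Include both diets once available, because they might lose signal unequally. Any ratio below one beyond replicate variation calls for shorter digestion or EDTA.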